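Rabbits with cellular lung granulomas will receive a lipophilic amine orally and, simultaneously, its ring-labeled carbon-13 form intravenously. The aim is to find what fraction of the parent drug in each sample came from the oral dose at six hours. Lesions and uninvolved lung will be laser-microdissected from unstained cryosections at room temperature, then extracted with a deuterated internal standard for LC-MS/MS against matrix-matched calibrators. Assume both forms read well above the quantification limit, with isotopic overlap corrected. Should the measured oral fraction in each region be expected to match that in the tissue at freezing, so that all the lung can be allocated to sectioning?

Microdissection followed by LC-MS/MS gives true concentrations when the drug survives handling and the calibrators mimic its recovery. A lipophilic amine in a thawed section could violate both conditions by sticking to plastic, degrading at room temperature or being damaged along the laser cut. The deuterated standard arrives too late to correct losses before extraction.

But does this measurement need a true concentration? The oral fraction is unlabeled parent divided by the sum of both forms in the same piece of tissue. Such a ratio holds as long as handling treats the forms alike, and ring carbon-13 neither exchanges nor appreciably alters partitioning or reactivity. Losing half of each leaves the fraction unchanged. They also coelute and share any ion suppression, while weak signal and isotopic overlap are already excluded.

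Could the routes leave the two forms in pools that are lost differently? Oral drug arrives later, so lesions and uninvolved lung may well have different fractions. Within a region, however, both forms enter the same membranes and lysosomes by reversible processes, and cellular granulomas lack the caseous core that would most plausibly hold a separate, slowly exchanging pool.

Movement between regions would matter, since it could mix different ratios. Yet a thin section dries quickly, tissue binding slows diffusion, and there are no staining baths to carry drug across the slide. Any blurring should be confined to the margins.

What about parent being regenerated? First-pass metabolism could enrich an N-oxide or conjugate in the oral form, and its reversion would not cancel. That requires an unstable metabolite abundant relative to parent, whereas lipophilic amines generally accumulate in lung far more than those polar products do. Nothing given points to such a metabolite. Nor would reserved bulk lung be a clean reference, since homogenizing it averages the regions and can itself promote reversion.

The measured oral fraction should therefore match that at freezing in each region, within analytical error, even if some drug is lost. Allocate all the lung to sectioning.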